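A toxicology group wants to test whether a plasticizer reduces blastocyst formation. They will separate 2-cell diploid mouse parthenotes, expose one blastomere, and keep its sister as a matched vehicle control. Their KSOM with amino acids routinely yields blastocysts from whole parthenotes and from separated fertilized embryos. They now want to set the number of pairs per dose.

Split parthenotes can mostly fail in KSOM(aa) that supports whole parthenotes and fertilized halves.

**1. Can existing rates set the sample size?**
No. Neither group predicts this yield, and failing controls could conceal toxicity.

**2. Which medium should they try first?**
They should start with a commercial single-step human IVF medium, such as SAGE 1-Step.

**3. What must precede dosing?**
They should compare at least two media on about 25 untreated split parthenotes each, then budget from the lower confidence bound for pairs giving two blastocysts. Evidence comes from one laboratory, making this local check essential.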